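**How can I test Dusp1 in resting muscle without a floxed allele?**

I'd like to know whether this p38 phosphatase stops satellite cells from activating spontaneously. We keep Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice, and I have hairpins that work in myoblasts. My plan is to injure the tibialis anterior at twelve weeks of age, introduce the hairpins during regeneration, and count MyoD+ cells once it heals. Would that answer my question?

Extra MyoD+ cells would look like spontaneous activation, but they could simply have failed to settle after injury.

You can try this without injury. Despite its preference for dividing cells, intravenous RCAS reaches enough TVA-expressing satellite cells in your line's adult tibialis anterior to score a knockdown. Experience is mixed across labs, though, and infection during quiescence itself remains unproven.

Test a few TVA-positive and TVA-negative mice first. Starting three days after tamoxifen, give concentrated, titered RCASBP(A) with mCherry and a scrambled hairpin by tail vein, three days running. Supply EdU continuously during dosing and for several more days. Count labeled Pax7+ cells three weeks after the last dose. You want enough to score, dependence on TVA, and a mostly EdU-negative population.

If any of those is missing, switch to a conditional knockout or a vector that infects nondividing cells. If all hold, run Dusp1 against titer-matched scrambled virus, confirm depletion, and judge the labeled cells' MyoD+ fraction together with labeled fibers per labeled single cell.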